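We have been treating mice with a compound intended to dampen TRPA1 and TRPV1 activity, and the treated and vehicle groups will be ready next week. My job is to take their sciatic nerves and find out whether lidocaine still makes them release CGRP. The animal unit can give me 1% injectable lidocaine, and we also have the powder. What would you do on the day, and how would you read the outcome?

The usual instinct is to challenge the tissue hard, with injectable solution or the 30 mM used in patch clamping, but that can make an effective drug look useless. Your 1% solution is about 37 mM. Already at 30 mM, CGRP escapes by a pathway that bypasses both channels and persists without external calcium, with roughly half of that calcium-free release depending on intracellular stores. Untreated nerves also respond less than they do at 10 mM, so the gap you are looking for closes.

Work at 10 mM instead, where removing just one of the channels cuts secretion by more than 90%.

Begin by preparing carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium. For 20 mL of stimulus, dissolve 57.8 mg of lidocaine hydrochloride monohydrate, or 54.2 mg of the anhydrous salt, in this buffer. Make sure that it reads pH 7.4.

Hold everything at 32°C. Give the nerves a 30-minute wash, followed by two successive five-minute incubations in plain buffer. Follow these with five minutes in lidocaine and five more in plain buffer, saving all four samples. Each nerve gets a single challenge, as desensitisation could mimic a drug effect.

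Quantify CGRP by ELISA. For every nerve, deduct the second buffer sample from the lidocaine sample, then compare treated and vehicle values using Mann–Whitney.

Vehicle nerves should respond robustly, and incomplete inhibition should leave an intermediate response. If release nearly vanishes, you cannot claim that the compound hits both channels, since disabling one would do that too.

Only use tissue for extra conditions once the main comparison is covered. Double-knockout nerves should stay silent. If you have none, omit calcium from the buffer, and treat continued secretion as a sign of something besides influx. Where the bypass begins between 10 and 30 mM is unknown, so do not assume that 20 mM is a safe compromise.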